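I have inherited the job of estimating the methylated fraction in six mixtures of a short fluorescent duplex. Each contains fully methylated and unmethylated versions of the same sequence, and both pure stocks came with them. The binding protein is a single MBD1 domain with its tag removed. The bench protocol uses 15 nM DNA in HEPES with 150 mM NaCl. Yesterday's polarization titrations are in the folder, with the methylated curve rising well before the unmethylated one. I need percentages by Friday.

These readings arise because a free duplex tumbles quickly, whereas a duplex carrying protein tumbles more slowly and emits more polarized light. If the protein occupies more of the methylated DNA than the unmethylated DNA, polarization tells me the composition.

When would that fail? A GST fusion with three tandem MBD1 domains has essentially no methylation preference at 150 mM NaCl, probably because the extra domains strengthen nonspecific electrostatic binding. With that construct, I would start at 400 mM NaCl and 1.5 µM protein to separate fully methylated from hemimethylated DNA. I could not count on competitor DNA instead, since that is untested.

My protein, however, has one domain. Single domains already show some preference at 150 mM, and yesterday's curves show that mine distinguishes these two probes. I have no reason to change the buffer, so I will follow the bench protocol.

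1. I will fit the existing curves to get Ktight for methylated DNA and Kweak for unmethylated DNA.
2. I will use protein near √(Kweak × Ktight), which maximizes the difference in occupancy when binding is simple and protein is in excess.
3. I will prepare standards containing 0, 25, 50, 75 and 100% methylated duplex, keeping total DNA at 15 nM and NaCl at 150 mM.
4. I will plate the six unknowns alongside them in replicate, add protein, and read after 10–15 minutes.
5. I will confirm that the standards fall on a line, then calculate each percentage as (sample polarization − intercept)/slope and report the spread among replicates.

Experience with these proteins varies among labs, so the standards on this plate will be my check that the conditions still hold. If someone later changes the construct, I will revisit the salt. For Friday, the existing method is the right one.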